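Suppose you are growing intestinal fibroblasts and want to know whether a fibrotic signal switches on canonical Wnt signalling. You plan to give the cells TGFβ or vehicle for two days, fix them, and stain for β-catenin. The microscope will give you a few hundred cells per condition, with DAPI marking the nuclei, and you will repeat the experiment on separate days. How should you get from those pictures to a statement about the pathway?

The usual approach is to measure nuclear brightness and call any increase activation. The trouble is that a nucleus also brightens when the whole cell gains β-catenin. In CCD-18Co intestinal fibroblasts, 48 hours of TGFβ1 at 10 ng/mL in low serum raises the protein in both nucleus and cytoplasm, yet TOP/FOP reporter activity does not rise and AXIN2 mRNA falls. Dephosphorylated "active" β-catenin, LEF1 and TCF7 go up too, so they won't settle the matter.

What you want is the nuclear:cytoplasmic ratio, because a proportional rise across the cell cancels out. In that line, activating the pathway by APC knockdown raises the ratio, while TGFβ lowers it slightly.

So add a whole-cell stain. Outline each nucleus from DAPI, outline the cell, and call the remainder cytoplasm. Get a background for each compartment from samples given secondary antibody only. Then divide the nuclear mean minus its background by the cytoplasmic mean minus its background. Compare treatment with vehicle within each experiment, and show both intensities beside the ratio.

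Labs differ in what they find with TGFβ, so test your own cells, and measure transcription as well as protein. Run vehicle, TGFβ and 5 µM CHIR-99021 in identical serum. Collect images and AXIN2 mRNA at 48 hours, and also at about 6 hours to catch a brief response. CHIR-99021 is your positive control for transcription. For the ratio, the positive control is APC knockdown against non-targeting siRNA at 48 hours.

Read the controls first. If CHIR-99021 doesn't raise AXIN2, or the knockdown doesn't raise the ratio, troubleshoot before you believe a negative. If TGFβ raises AXIN2, activation is likely whatever the ratio says, and you confirm it with TOP/FOP. And if both controls work, but TGFβ brightens nuclei while raising neither the ratio nor AXIN2, you report accumulation without detectable canonical activation.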